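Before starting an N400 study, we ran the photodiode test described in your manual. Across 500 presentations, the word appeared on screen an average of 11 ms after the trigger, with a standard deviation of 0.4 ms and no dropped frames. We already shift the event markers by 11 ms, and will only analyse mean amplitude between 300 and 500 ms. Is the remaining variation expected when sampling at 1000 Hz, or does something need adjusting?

Yes, that variation is expected, and nothing needs adjusting. At 1000 Hz, rounding an onset to a whole sample produces a standard deviation of about 0.3 ms by itself. If the trigger and photodiode onset are rounded independently, their difference has a standard deviation of about 0.4 ms, so you are essentially at the resolution of the measurement.

Jitter this small has no practical effect on mean amplitude over a 200 ms window, especially as the N400 itself varies by tens of milliseconds between trials. The constant 11 ms is an ordinary display delay, and moving the markers 11 ms later takes care of it. A higher sampling rate or trial-by-trial correction would gain you nothing.

Keep the same monitor, refresh rate, display settings and presentation software throughout the study, and repeat the test if any of these or the graphics driver changes. For your methods section, you could write: "Photodiode measurements over 500 presentations showed a mean display delay of 11 ms (SD 0.4 ms) with no dropped frames, and event markers were corrected accordingly."

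You are ready to start recording.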